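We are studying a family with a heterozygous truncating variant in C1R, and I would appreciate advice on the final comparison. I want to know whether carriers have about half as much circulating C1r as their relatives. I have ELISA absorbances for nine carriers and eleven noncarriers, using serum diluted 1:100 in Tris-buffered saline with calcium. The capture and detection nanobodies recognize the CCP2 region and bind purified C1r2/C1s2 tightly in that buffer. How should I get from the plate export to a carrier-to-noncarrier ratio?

A ratio from that export could be one background reading divided by another, hiding a real reduction or making everyone look deficient. With calcium present, serum C1r remains packaged in C1, where your nanobodies probably cannot reach it. Strong binding by each nanobody to a tetramer lacking C1q is no guarantee, and neither is a prediction that C1 falls apart at 1:100. You need fresh measurements with the complex dissociated by EDTA.

Start by replacing your buffer with PBS plus 0.05% Tween-20, 0.5% BSA and 5 mM EDTA. A 100 mL batch needs 1 mL of 0.5 M EDTA and should contain no added calcium. Make the hundredfold serum dilutions in it, followed by a series wide enough to put both normal and reduced levels on the curve. Build that curve in identical buffer from purified C1r, or from tetramer with its mass multiplied by 0.52. Allow two hours of capture at 37 °C before washing and detection. Preincubation may be unnecessary, so try one serum both freshly diluted and after an hour in EDTA at 4 °C.

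Next, establish that the assay can resolve a twofold difference. Masking is an inference, and this treatment is only known to restore detection for one nanobody pair, with full recovery unconfirmed. Assay a noncarrier's serum and purified C1r with EDTA and without it, expecting only the serum to benefit. Increase the EDTA to make sure the signal climbs no higher, and check for a similar value in that person's EDTA plasma. Include C1r-depleted serum and purified C1s, which should both be essentially blank. Cross-reaction with C1s could pull your ratio toward one. Insist on agreement among dilution-corrected values in both groups, because a spike can be recovered even when native protein is missed.

Once those conditions hold, divide the carriers' geometric mean by the noncarriers' and report a confidence interval that accounts for relatedness.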